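When are two results worth little more than one? Cell biologists follow DNA repair by staining for two damage signals, 53BP1 and γH2AX. In some mutants both disappear although the breaks persist, possibly because their common signalling pathway falters. A severe defect then looks mild until someone examines the DNA physically. A second witness adds little if it gets its information from the same source as the first.

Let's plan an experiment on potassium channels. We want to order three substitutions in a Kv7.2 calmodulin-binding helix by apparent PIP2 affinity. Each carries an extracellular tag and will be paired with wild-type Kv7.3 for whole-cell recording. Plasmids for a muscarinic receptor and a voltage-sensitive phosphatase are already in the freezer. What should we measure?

You could deplete PIP2 with each and see whether the rankings match. But those are your two stains. Just as fading spots stand in for repair, lingering current stands in for tight binding. A channel that takes up and releases lipid slowly might fool both assays. We don't know that this is the mechanism, and examples are few, but helix mutants can resist both treatments and still appear to require more PIP2. Your weakest candidate could come top.

So get the direction from a measurement that involves no race against depletion. Transfect constant amounts of channel DNA with and without PIP5K, which makes PIP2. Record current density at +40 mV, and use the tag to check surface expression. Divide the mean with kinase by the mean without. Wild type should give around 1.5. A larger ratio, with low basal current fully rescued, points to lower apparent affinity. Then use your phosphatase, in separate cells, to describe decay and recovery as properties in their own right.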